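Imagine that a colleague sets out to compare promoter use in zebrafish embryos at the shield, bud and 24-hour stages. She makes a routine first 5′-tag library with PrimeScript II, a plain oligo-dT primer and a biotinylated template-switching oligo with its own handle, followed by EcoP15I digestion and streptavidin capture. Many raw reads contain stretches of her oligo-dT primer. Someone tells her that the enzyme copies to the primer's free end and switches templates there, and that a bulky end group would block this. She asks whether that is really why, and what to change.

That explanation is possible, but it has not been shown. A 5′ biotin-TEG group might hinder template switching at the primer's end, or it might instead interfere with later amplification, cutting or ligation of the byproducts. What bench experience supports is the practical effect: an unmodified oligo-dT primer gives byproducts containing its own sequence, and 5′ biotin-TEG suppresses them. Labeling only the switching oligo was a natural choice for capture, but it left her primer unmodified.

She should split one embryo RNA sample and compare the plain primer with a 5′ biotin-TEG version, using a biotin-TEG switching oligo in both. Keeping the modified primer through reverse transcription and the first PCR covers either explanation. Poly(A)-end fragments can then bind the beads, so the final amplification must run from the ligated adaptor and the switching oligo's handle.

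She should count usable tags and search the unfiltered reads for primer sequence in both orientations. If primer reads fall and tags hold up, she should adopt the modification for all three stages. Otherwise, she should examine primer concentration, cleanup and size selection.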